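Within a day of entering a mouse's abdomen, clodronate liposomes intended for local macrophages have drained into the blood and killed most liver macrophages too. Any outcome may reflect either loss. A reagent's effects extend to everything it reaches, whatever it was chosen for.

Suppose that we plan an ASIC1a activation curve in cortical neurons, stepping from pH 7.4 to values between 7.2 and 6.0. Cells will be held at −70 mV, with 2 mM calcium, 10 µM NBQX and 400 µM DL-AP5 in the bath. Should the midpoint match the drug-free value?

This plan also trusts a reagent to stay with its target, so any stray action will be misassigned. NMDA receptors are our abdominal macrophages and ASIC1a is our liver, although the spread is chemical instead of anatomical. L-AP5, like glutamate, potentiates ASIC1a near pH 7.0 while sparing saturated peaks. Expect a midpoint shifted towards higher pH, overstating acid sensitivity.

1. Replace the racemate with 50 µM pure D-AP5 in all solutions.
2. Set each pH within 0.02 units after adding drugs.
3. Verify that ASIC blockade or knockout removes the current.
4. When carrying these solutions into oxygen-glucose deprivation, test protection with and without 100 ng/mL psalmotoxin-1 to inhibit ASIC1a. Even clean blockers can raise glutamate and increase death through this channel.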